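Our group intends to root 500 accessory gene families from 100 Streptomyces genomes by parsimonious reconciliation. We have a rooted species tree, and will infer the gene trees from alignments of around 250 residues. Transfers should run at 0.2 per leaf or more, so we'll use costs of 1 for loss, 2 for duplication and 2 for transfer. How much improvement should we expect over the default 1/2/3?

You are treating a penalty as a description of how often something happens, whereas its job here is to separate right answers from wrong ones. Those purposes can conflict. One untested explanation is that an inexpensive, versatile event patches up wrong answers too readily.

For gene tree rooting, the direction is known: expect your discount to make the roots less accurate on average. Even at default costs, with your transfer rate and reconstructed trees, expect to miss by roughly two nodes. In the most mobile families, roots will drift toward the tips and become little better than random, so you would misidentify the oldest splits.

Whenever you root by reconciliation, use 1/2/5, frequent transfer notwithstanding. For most of this collection, though, minimal ancestor deviation (MAD) should beat even those settings, typically landing within a node of the truth if rates are reasonably clocklike. Root all 500 with MAD first, and count transfers by reconciling the results. Switch to the 1/2/5 root only for families with up to about 0.05 transfers per leaf, and leave the others as MAD placed them.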